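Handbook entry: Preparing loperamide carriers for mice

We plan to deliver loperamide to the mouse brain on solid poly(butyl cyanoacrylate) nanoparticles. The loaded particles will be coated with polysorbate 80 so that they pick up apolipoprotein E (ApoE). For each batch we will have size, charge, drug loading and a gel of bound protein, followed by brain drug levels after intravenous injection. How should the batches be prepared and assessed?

1. Confirm what the carrier is made of, because that decides whether the coat is suitable. On siRNA polyplexes made from polyethyleneimine or nylon-3, 0.1% polysorbate 80 followed by ApoE abolishes uptake by glioma cells in serum-free culture, even though more ApoE shows on a gel. These carriers are solid particles holding a small drug, and the coat is an established way to improve their brain delivery.

2. Load the drug and apply polysorbate 80 by the usual procedure. The surfactant helps ApoE adsorb, so omitting it would remove a useful part of the formulation.

3. Measure size, charge and drug loading. These checks catch aggregated batches and let you give each group the same dose.

4. Run the protein gel with coated and uncoated particles side by side, to see whether the coat recruits ApoE as intended.

5. Compare brain drug levels with those from uncoated particles and free loperamide. These ordinary controls separate the contribution of the coat from that of the carrier.

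Go ahead with the polysorbate coating as planned.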